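How much does looking right prove? I have been reading that mutant Arabidopsis chromosomes can seem repaired in the first meiotic division, then fall to pieces in the second. The fragments are probably held against their sister copies until those separate.

Likewise, preparations of human zinc-finger proteins can glow from their tags and give the correct band on a blot, yet reveal no preferred DNA sequence. Wheat germ extract succeeds more often than other sources, for unknown reasons. Both inspections stop short of the real test.

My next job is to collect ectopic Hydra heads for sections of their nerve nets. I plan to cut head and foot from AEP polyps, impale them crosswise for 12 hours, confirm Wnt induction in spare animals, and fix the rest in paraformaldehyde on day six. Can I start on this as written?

My Wnt result would be another whole-looking chromosome or correct band, with the difficult work still ahead. It would encourage me to section animals with nothing extra on them. The analogy cannot choose a strain for me, but the facts are known: AEP induces Wnt genes without making ectopic heads, whereas Basel and 105 do both.

So I will order Basel, keep the surgery, and select specimens by ectopic tentacles on day four. Should I want aboral heads too, I must thread lengthwise for 12 hours and then cut away the oral half. Left attached, that regenerating end would suppress them.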